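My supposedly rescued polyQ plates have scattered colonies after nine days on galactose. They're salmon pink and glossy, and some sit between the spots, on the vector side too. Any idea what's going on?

That sounds like contamination with Rhodotorula or a related pink environmental yeast. Glossy salmon colonies are typical, and growth between the spots and on the vector side means they aren't evidence of rescue. Nine days gives a stray cell plenty of time to appear.

If your strain is ade2, splashed cells that escaped toxicity could also turn pink, but escapers should mostly sit within the spots. To check, streak one beside your strain on YPD with extra adenine, about 100 mg/L. The ade2 color fades, while Rhodotorula stays salmon. Clear GFP fluorescence in cells straight off the galactose plate would identify them as yours sooner, although dark cells could be either.

Bag and autoclave the plates once you've photographed them. Incubate a couple of unused ones from that batch for a week, one unopened and one spotted with your dilution water, to find the source. Meanwhile, repour with freshly filtered galactose, use new sterile water, and restart from single colonies. Dry the plates in a clean hood and sterilize the pinner if you use one.

Score the repeat at days three to four, looking for even growth across the spot that extends further down the dilution series than vector. If you have photos of these plates from that window, they may still tell you whether there was any real rescue.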